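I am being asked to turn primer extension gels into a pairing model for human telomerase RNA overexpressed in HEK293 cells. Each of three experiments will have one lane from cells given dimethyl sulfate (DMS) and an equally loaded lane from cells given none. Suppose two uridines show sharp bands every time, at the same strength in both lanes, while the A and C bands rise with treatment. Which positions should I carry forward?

Most people would subtract the untreated lane and model from A and C, and I think that is right here.

I would hesitate if a uridine band reproducibly rose above the untreated control. In cellular RNA such stops can coincide with pseudouridine. Results differ between labs, so I would keep a band like that as a candidate and check it with the carbodiimide CMCT, using no-CMCT and unmodified transcript controls.

These two bands, though, are just as strong without DMS. The reverse transcriptase is stopping there on its own, and the reagent adds nothing measurable. Their appearance in all three experiments only tells me that the natural stops are reproducible. They give me no reactivity to interpret and no reason to add a modification assay to this job.

I'll mark both as background stops and exclude them, so nobody mistakes them for measurements of pairing. Then I'll normalize the background-subtracted A and C intensities and build the model in the usual way.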